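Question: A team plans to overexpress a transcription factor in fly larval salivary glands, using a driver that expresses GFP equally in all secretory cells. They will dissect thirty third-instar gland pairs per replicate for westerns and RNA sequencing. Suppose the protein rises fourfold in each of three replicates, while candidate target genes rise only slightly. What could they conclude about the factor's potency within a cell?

Model answer: Both measurements are population averages, whereas potency concerns what happens inside one cell. If only part of a population changes, the remainder drags the overall effect toward zero. A mixed T cell line illustrates this: a few cells may respond to tiny doses of peptide, yet the midpoint of the line's dose curve scarcely registers them.

Gland cells loaded with the factor could be similarly overlooked. Their protein increase and their target response would both be diluted, so strong activation in a few cells could pass for feeble activation in all. Consistent replicates cannot distinguish these possibilities.

The team can therefore report only gland averages. In adult fat body, a driver with uniform reporter expression can produce detectable accumulation of another protein in a minority of cells. Whether this construct does so in glands needs testing. They should immunostain the factor in stage-matched expressing and control glands, count all cells by DNA staining, and measure the responding fraction. If it were 0.3, with similar cells and the rest unchanged, responders would average 1 + (4 − 1)/0.3, or elevenfold. Potency should then be judged for those cells separately.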